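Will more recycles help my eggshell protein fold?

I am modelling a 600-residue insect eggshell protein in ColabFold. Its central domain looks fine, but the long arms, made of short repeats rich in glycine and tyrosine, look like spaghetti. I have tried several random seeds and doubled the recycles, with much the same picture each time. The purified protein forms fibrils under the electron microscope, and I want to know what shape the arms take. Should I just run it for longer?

Look at the input alignment first. Seeds and recycles cannot supply sequences that the search never found, and the default MMseqs2 search sometimes finds almost nothing for low-complexity regions. AlphaFold2 then tends to leave them extended.

For each residue, count the aligned sequences that have no gap there. If the arms already have deep coverage, another search is unlikely to help. Otherwise, run your unmasked sequence through Jackhmmer with UniRef90, small BFD and MGnify. Merge the output, beginning with cutoffs of 50% query coverage and 20% identity, and recount. You may have a few hundred times more sequences over the arms.

Use that as a custom alignment, request five models with eight ensemble passes, and relax them in Amber. Ensemble passes resample the alignment and are different from the recycles you increased.

If one fold keeps appearing across runs, treat it as a candidate and show both searches when you publish. Experience with this is slim, and the added hits may share only composition with your protein. Compare the model's dimensions with your fibrils, and obtain diffraction data if you can.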